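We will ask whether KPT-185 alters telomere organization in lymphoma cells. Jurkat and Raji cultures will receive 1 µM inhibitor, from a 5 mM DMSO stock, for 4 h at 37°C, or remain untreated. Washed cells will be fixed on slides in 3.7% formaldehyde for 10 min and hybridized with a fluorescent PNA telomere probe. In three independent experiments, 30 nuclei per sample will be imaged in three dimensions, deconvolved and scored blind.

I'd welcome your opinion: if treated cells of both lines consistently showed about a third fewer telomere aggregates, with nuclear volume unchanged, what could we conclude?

I'll start with the culture, where treated cells receive both drug and DMSO, while controls get neither. Could solvent rearrange telomeres? The 5,000-fold dilution leaves 0.02% DMSO, far below the roughly 1% associated with differentiation or chromatin changes. I can't see that removing a third of the aggregates in four hours, though a vehicle control is easy to add.

Next, the cells are washed and fixed, and dying, aggregate-rich cells could be left behind. That would take substantial, selective death within four hours, which is early for exportin-1 inhibition. Much cell-cycle redistribution is also unlikely by then.

Finally, telomeres become fluorescent spots, and those too close to resolve become aggregates. Weaker hybridization could drop some below the scoring threshold, and swelling could separate them. Unchanged volume argues against swelling, and I see no reason for consistently poorer probe access after identical processing. The intensities of single spots will show that anyway.

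I would conclude that 1 µM KPT-185 alters three-dimensional telomere organization in both lines within four hours, reducing close clustering by about a third. That would not by itself show changed telomere length, fewer end-to-end fusions or a direct role for exportin-1 at telomeres.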